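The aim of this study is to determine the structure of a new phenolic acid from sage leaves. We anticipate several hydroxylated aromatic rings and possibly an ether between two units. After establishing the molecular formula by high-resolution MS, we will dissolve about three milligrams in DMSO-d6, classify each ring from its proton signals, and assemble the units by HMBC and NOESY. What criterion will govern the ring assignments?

Observed C–H protons must equal the formula's hydrogens less OH and COOH. An initial spectrum can overstate substitution: in DMSO-d6, salvianolic acid O conceals an aromatic and an oxymethine proton, which D2O brings out as broad singlets. If broadening is responsible, ordinary-looking baseline could hold real signals, perhaps in our compound too. A matching count will let us proceed directly. Otherwise, we will add a few microlitres of D2O to the original tube, reacquire with the same parameters, and include broad new peaks in a recount before classifying any ring.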